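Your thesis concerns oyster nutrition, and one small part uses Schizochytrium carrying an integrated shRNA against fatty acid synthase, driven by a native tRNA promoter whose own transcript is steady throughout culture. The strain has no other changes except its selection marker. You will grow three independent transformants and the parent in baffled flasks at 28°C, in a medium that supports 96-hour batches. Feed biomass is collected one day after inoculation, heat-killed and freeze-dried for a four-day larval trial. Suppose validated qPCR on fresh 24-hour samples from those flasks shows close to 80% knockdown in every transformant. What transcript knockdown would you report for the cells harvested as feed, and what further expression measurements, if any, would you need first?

What matters is whether the cells you measured represent the cells you harvest. A 96-hour Schizochytrium batch changes considerably as nitrogen runs down and lipid accumulates, and fatty acid synthase expression can change with it. An early measurement might therefore misdescribe a late harvest. Your feed, however, is collected at 24 hours, from the same flasks and at the same age as the qPCR samples, so the remaining three days have no bearing on it.

Hairpin expression could also drift, and a steady native tRNA transcript does not strictly prove that the processed small RNA stays steady. But you have measured the target transcript itself at the relevant time, so quantifying the hairpin would not alter the result. An insertion-site effect is an unlikely explanation when three independent transformants agree, and validation of the qPCR covers the usual concerns about amplification efficiency and reference stability. The parent lacks the selection marker, which could matter for a detailed claim about mechanism, but the measured reduction relative to that parent stands regardless.

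That leaves processing and the larval trial. Heat and drying may degrade RNA, so qPCR on the powder would partly measure RNA survival and give a poorer account of expression at harvest. Once killed, the cells cannot restore transcription during four days of feeding. Transcript knockdown need not produce an equal fall in enzyme or fatty acids, but the quantity you are reporting is the transcript.

Report approximately 80% knockdown of fatty acid synthase transcript relative to the parent at the 24-hour harvest, giving the mean and spread across your three transformants. You need no further expression measurements. I am confident in this because you sampled the feed cultures at the time they were collected.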